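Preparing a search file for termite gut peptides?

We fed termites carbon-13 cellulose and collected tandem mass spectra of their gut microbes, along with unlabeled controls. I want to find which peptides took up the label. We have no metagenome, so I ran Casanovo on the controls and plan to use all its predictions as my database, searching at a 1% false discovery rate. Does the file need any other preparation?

Best answer: Yes, keep only predictions scoring above 0.99, and do that before searching. The full output contains wrong sequences with the same mass as real peptides. Having been fitted to your spectra, these can beat both the correct sequence and the decoys, so your 1% threshold lets them through. Deleting them afterward won't bring back the displaced peptide. A strict cutoff sacrifices some true sequences but can free more than it costs. Rerun the search at several cutoffs and pick whichever yields the most replicated labeled peptides matching plausible reference proteins.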